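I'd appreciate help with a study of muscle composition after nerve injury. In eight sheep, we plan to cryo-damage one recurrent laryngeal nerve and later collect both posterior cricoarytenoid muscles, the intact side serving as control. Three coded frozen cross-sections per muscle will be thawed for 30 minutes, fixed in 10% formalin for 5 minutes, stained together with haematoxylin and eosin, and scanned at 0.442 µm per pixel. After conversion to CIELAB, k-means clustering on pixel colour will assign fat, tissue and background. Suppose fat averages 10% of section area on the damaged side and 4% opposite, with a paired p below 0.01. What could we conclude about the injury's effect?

You could conclude that injury increased the pale area classified as fat, but not that fat itself rose from 4% to 10%.

Routine H&E processing removes lipid, leaving empty spaces the same colour as tears, oedema and gaps between fibres. Clustering on pixel colour cannot tell these apart. Denervated muscle has shrunken fibres and expanded interstitium, so the error probably favours the damaged side and could explain much of a six-point difference. Pairing, coding and staining together would not remove it.

Fatty replacement is plausible, but to measure it, stain adjacent frozen sections with Oil Red O or for perilipin-1, and compare the adipocyte area between sides.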